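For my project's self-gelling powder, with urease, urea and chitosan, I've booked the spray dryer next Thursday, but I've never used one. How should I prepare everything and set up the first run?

For a first run, I'd make two powders and blend them. Urease turns urea into ammonia, raising the pH and gelling chitosan, so a combined feed could set in the tubing.

Before Thursday, arrange training and test the recipe wet. Try 1.5% chitosan near pH 5, 75 mM urea and 10 U/mL urease, adjusting the enzyme for gel time. Buy low molecular weight chitosan hydrochloride, which redissolves in plain water.

- Dissolve 2 g of that chitosan in 200 mL water overnight and strain it, diluting if it's syrupy.
- On the day, dissolve urease in 30 mL of 10% trehalose, allowing twice the activity you need, and keep it cold.
- Stabilise the dryer on water, using the standard nozzle, full aspirator and about 3 mL/min.
- Dry the urease first, at roughly 100 °C inlet, adjusting for a 50 to 55 °C outlet. Collect it promptly and rinse.
- Dry the chitosan at about 150 °C inlet and 75 to 85 °C outlet. Slow the feed if the walls get wet.

Desiccate overnight, then blend with finely ground urea in your tested proportions and store airtight. Expect to recover only about half, and handle enzyme dust in a hood because it can sensitise.

If it gels in lumps, use less urease so the chitosan dissolves first. If it stays liquid, check that the pH passes about 6.5.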